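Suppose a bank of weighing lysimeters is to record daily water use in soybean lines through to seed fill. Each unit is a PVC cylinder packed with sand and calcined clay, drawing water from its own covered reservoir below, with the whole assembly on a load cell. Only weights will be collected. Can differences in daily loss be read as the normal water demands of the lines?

With evaporation excluded, daily loss is approximately leaf area multiplied by transpiration per unit area. Anything that stunts the plant therefore enters the reading. Soybean wick-watered in this kind of mix grows stunted and shallow-rooted in bare PVC, but matures healthily inside polyethylene sleeves. Replication cannot average away a handicap that every cylinder shares. So, unless lined and bare units clearly thrive equally to maturity on this rig, fit open-bottomed sleeves before filling. Turface brings leaf spots and often early death here, so fill the sleeved cylinders with sand and Safe-T-Sorb.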